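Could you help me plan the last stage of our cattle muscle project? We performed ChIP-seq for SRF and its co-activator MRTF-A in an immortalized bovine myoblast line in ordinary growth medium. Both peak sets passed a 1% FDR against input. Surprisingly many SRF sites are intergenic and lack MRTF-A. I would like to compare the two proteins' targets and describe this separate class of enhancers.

First establish whether that class survives an accessibility filter. Both proteins normally occupy open DNA, yet even at your threshold a quarter or more of calls may fall in closed chromatin. Those are mainly distal and seldom validate, so they could create apparent SRF-only enhancers.

1. Find a DNase map of your line or of proliferating primary bovine myoblasts. ATAC-seq is a plausible alternative. Avoid myotubes, because differentiation remodels chromatin.

2. For both proteins, retain only peaks whose top 250 bp window directly overlaps an accessible region. This is the decisive step.

3. Tally promoter and distal losses separately. Very heavy losses may mean a weak antibody or an unsuitable map.

4. Evidence on rejected peaks is limited, so test yours. Randomly pick 10 to 15 regions each from kept peaks, rejected peaks, and peakless open DNA for qPCR in two independent ChIPs. Divide each input-normalized signal by the mean of two negative regions. Only kept peaks should commonly reach twofold.

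If that holds, redo the target comparison using the retained sites.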